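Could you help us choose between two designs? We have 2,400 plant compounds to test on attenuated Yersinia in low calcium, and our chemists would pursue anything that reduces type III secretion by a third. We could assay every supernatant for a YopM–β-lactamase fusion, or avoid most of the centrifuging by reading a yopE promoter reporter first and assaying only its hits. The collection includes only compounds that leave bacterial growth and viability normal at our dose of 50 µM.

The usual fear with plant compounds is that toxicity will masquerade as inhibition, but your entry criteria deal with that.

Look instead at how the second design lets a secondary response veto a direct measurement. Such a response may be fully satisfied by a small share of the underlying activity, and then says little about how much remains. Yeast geneticists meet this when growth depends on splicing a marker gene: colonies can appear even when there is almost too little spliced product to see on a gel.

For you, normal promoter activity would offer the same false comfort as those colonies. Reduced secretion lowers yop transcription through feedback that apparently needs a block of about 70% or more. That boundary rests on few compounds, so I can't say how many leads you would lose, but they would be in the range your chemists want.

Take the first design. Compounds that cut secretion by 30–50% can leave the reporter at vehicle level, where widening the hit window is unlikely to find them. Pregrow at 26 °C in low calcium, dispense 25 µl per well, add compounds, and incubate for two hours at 37 °C. Centrifuge, combine 10 µl each of supernatant and 500 µg/ml nitrocefin, and read at 490 nm half an hour later. Discard inhibitors of β-lactamase itself, and verify the rest on gels of native secreted proteins.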